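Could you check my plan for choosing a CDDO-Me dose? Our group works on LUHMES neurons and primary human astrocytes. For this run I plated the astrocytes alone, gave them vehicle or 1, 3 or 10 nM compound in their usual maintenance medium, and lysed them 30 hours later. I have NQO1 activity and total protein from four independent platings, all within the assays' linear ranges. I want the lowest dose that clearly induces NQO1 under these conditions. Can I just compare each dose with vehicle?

Yes. That comparison can mislead when astrocytes are moved into Advanced DMEM/F12-based neuronal medium, which can raise basal Nrf2 activity until activators add nothing. Your cells stayed in maintenance medium through to lysis, so that cause is absent.

Normalize NQO1 activity to protein, then divide each treated value by the vehicle value from the same plating. Analyze the log ratios with the four platings as your replicates, adjusting the confidence intervals for three dose comparisons. Choose the lowest dose whose induction is useful in size and convincingly above 1-fold.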